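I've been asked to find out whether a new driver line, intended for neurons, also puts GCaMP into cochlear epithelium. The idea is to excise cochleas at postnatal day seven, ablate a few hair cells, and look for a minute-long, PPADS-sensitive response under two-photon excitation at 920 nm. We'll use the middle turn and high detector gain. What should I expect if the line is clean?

This test treats any signal as proof that the target is present, which assumes that the material alone gives none. Specimens often contribute to the channel being read, and when that contribution varies, a simple baseline won't remove it. NMR of fecal extracts has this problem: a broad, uneven background gets integrated as metabolite, and the weakest peaks suffer most.

Trace expression would be my weak peak, with the epithelium as the background. Any error would push me towards calling a clean line leaky and discarding it.

In fact, I should expect some brightening even from a clean line. Injured cochlear epithelium can do this with no indicator, probably through supporting-cell shrinkage. It lasts around a minute and diminishes with PPADS, so it would pass both proposed tests. I can't predict its size on our microscope.

I'll give indicator-negative littermates the same lesions at the same age, turn, depth, power and gain. I need several, as one could stay quiet by chance. I'll compare ΔF, because ratios on such dim baselines will mislead, and immunostain for GFP. I'll attribute a response to leaky GCaMP only if it follows stained epithelial cells and clearly exceeds the littermates' response.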